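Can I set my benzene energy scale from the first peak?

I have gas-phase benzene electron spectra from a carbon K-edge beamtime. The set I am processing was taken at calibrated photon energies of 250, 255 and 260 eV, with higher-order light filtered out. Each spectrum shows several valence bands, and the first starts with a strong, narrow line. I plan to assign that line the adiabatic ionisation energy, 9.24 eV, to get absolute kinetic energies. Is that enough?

Best answer: Yes, go ahead.

That assignment becomes risky when the photons excite a core resonance. The nuclei then move before the core hole decays, which can reshape a band until its origin cannot be picked out. In that case you would compare resonant and direct envelopes and calibrate on the band that changes least.

Your highest photon energy, however, is 260 eV, about 25 eV below benzene's first carbon 1s resonance near 285 eV. These are direct photoelectron spectra, with no core-excited intermediate to redistribute the vibrational intensity. Your strong first line is the ordinary origin, and searching for another reference would gain you nothing.

Fit its measured position, KE_ref, in each spectrum, calculate Δ = (hν − 9.24 eV) − KE_ref, and add Δ to the whole kinetic energy axis. The line should then lie at 240.76, 245.76 and 250.76 eV, respectively. For the error bar, combine the uncertainties of the photon energy, the fitted position and the ionisation energy.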